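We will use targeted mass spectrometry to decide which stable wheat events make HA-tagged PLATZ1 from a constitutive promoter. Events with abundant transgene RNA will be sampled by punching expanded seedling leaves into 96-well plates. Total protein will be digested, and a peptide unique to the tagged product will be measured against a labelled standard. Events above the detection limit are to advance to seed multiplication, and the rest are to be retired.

Before fixing the sample type, we will compare leaves with shoot apices, including their nodes, from one transcript-positive event at the four-leaf stage. Equal protein will be digested, with corresponding nontransgenic tissues and a positive control.

On westerns, tagged PLATZ1 is detectable in these apices but not in expanded leaves, where it is made and the proteasome contributes to its removal. Mass spectrometry might miss it in leaves too, so punches alone could retire productive events. Whether apices degrade less or synthesise more, they offer more protein to measure.

For events with leaf RNA but no leaf peptide, leaf protoplasts will receive 50 µM MG132 or DMSO alone and be extracted at zero, two and four hours. A specific signal that depends on inhibitor will count as production.

The full screen will use one stage and a tissue with a clear pilot signal, retaining punches if they provide one. A transcript-rich event will be considered for retirement only after both its apices and its inhibitor-treated cells test negative.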